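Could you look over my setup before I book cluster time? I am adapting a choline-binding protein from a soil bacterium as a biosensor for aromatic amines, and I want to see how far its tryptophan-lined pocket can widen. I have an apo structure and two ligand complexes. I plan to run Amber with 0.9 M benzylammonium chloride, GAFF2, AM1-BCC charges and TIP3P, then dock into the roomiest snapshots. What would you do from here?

Before committing that time, find out whether your benzylammonium stays dispersed. Its charge may seem sufficient, but the Debye length in your solution is only around 3 Å. Protonated isoindoline can π-stack under similar simulation conditions. If your probe does too, its free concentration will fall and the pocket may look more rigid than it is.

Begin with a short, unmodified run. Plot the radial distribution of ring centres around one another and follow cluster sizes over time. A tall peak at roughly 3.5–6 Å, together with long-lived stacks, is the warning sign. If the probes mix well, keep your topology.

If they stack, hold a dummy atom with zero charge in the middle of each benzene ring. Give dummy pairs the potential U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6], starting from Rmin = 12 Å and ε = 0.0001 kcal/mol. Your parameter file takes half of Rmin, so type 6 Å. Then use changeLJPair in ParmEd to switch off every pairing of the dummy with another atom type. Please verify this edit, because the defaults would push away both water and your tryptophans.

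Rerun and make sure that the peak is gone and the tail lies close to one. These values have only limited support, from isoindoline, and may need adjusting for your molecule. They can also stop two probes from entering together, so do not infer binding stoichiometry from these runs.

For production, try ten replicas of 20 ns and discard the first half of each. That is a reasonable start for side-chain movements, though domain motions may take longer. Add a separate acetonitrile series as a neutral comparison.

Finally, group frames by pocket side-chain RMSD, keeping the rare groups. Pick open structures by volume, distance across the pocket and visual inspection. Redock your two crystallographic ligands, looking for agreement within 2 Å.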